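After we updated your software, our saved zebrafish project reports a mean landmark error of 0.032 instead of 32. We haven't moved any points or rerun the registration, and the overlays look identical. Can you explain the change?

This is almost certainly a change of units from micrometres to millimetres, since 32 µm is exactly 0.032 mm. With untouched points and identical overlays, there is no sign that your alignment has changed, and you don't need to rerun it. I can't confirm from the number alone whether the update changed the display unit or how it reads your saved calibration, but you can check quickly:

1. Look at the unit beside the error, in the preferences or in an exported results file. If it says mm, all is well. Switch to µm if that option is offered, or multiply by 1,000.
2. If the unit is missing or still says µm, compare the project's pixel or voxel size with your acquisition record. A 2 µm pixel should appear as 2 µm or 0.002 mm. If it reads 0.002 µm, the calibration was imported incorrectly, so correct it in a copy of the project.
3. If the calibration is right but the error reads 0.032 µm, it is probably a labelling bug. Send support both version numbers and a screenshot.

Provided the original figure was in micrometres, keep reporting 32 µm. Do check any scripts or quality thresholds that use this value, because a cutoff of 50 intended as micrometres would now pass almost anything.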